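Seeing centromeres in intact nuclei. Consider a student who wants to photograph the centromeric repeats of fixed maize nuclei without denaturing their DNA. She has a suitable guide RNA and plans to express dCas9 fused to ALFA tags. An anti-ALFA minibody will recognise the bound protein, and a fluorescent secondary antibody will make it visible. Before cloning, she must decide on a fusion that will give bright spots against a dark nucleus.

The usual choice is a short array, perhaps three tags per end, to protect dCas9, but this forfeits about half the available signal. With two antibody layers, brightness rises nearly in proportion to tag number from three to twelve in total. She should therefore put six at each terminus. Twelve at each terminus overshoots, giving weaker labelling and more background, and short linkers are no substitute for copies because they add nothing measurable. The evidence is still narrow, so she should compare the three-per-end and six-per-end proteins at equal concentrations.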